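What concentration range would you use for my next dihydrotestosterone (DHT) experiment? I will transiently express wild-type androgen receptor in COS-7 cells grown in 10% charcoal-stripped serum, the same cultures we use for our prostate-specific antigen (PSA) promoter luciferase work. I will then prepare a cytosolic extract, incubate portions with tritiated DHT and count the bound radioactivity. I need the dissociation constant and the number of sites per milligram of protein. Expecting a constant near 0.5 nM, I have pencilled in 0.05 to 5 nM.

Your range is sensible, and affinity is the right basis for choosing it.

Affinity becomes misleading when it is used to predict certain transcriptional responses. In intact COS-7 cells with wild-type receptor, a PSA promoter reporter is nearly silent at 1 nM DHT and strongly induced at 10 nM. Labs get differing results there, so people doing low-dose luciferase work should compare reporters in their own cultures. You will be counting hormone bound in a cell-free extract. No transcription lies between binding and your signal, so that comparison has no bearing on your experiment.

1. Prepare the cytosol in cold buffer with protease inhibitors and sodium molybdate, and measure its protein concentration.
2. Set up triplicate tubes at 0.05, 0.1, 0.2, 0.5, 1, 2 and 5 nM tritiated DHT. Use extract dilute enough to bind less than about a tenth of the added hormone.
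3. Make a matching series containing a 200-fold excess of unlabelled DHT to measure nonspecific binding.
4. Incubate at 4 °C to equilibrium, usually overnight.
5. Remove free hormone with dextran-coated charcoal, keeping the contact time brief and equal. Centrifuge the tubes and count the supernatants.
6. Subtract nonspecific from total binding, and convert counts to moles using the counting efficiency and specific activity.
7. Fit B = Bmax × L / (Kd + L), where B is specific binding, L is free DHT, Bmax is binding at saturation and Kd is the dissociation constant. Divide Bmax by the protein per tube to obtain sites per milligram.

With a Kd of 0.5 nM, your series runs from about 9% to 91% occupancy, which covers both the rise and the approach to saturation. Go ahead with 0.05 to 5 nM.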